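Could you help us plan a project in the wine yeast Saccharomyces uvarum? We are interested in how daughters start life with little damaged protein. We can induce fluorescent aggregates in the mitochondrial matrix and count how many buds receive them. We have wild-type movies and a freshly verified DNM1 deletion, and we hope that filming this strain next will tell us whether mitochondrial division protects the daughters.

Build two more strains before booking the microscope. In S. cerevisiae, removing Dnm1 leaves fusion unopposed, and the resulting nets collect aggregates. Daughters can then appear equally or better protected because mitochondrial shape has changed. That evidence rests on one model protein in one background, so check whether your foci also gather in nets.

1. Starting from your deletion, remove FZO1 to make the main test strain, which should be tubular. This order protects mitochondrial DNA.
2. Separately remove MGM1 from the same parent. The matrix of this double mutant is thought to be interrupted, letting you probe clustering that persists along continuous tubules.
3. Film a mitochondrial marker at ten-second intervals to verify shape and lack of fission in your species.
4. Induce several aggregates, trying 90 minutes initially, and track their number and spread for at least another 90.
5. Count aggregate-positive buds in 150–300 cells per genotype, treating the single deletion as a morphology control.

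If the tubular mutants cluster aggregates slowly and pass them on more often, credit remodeling as a whole, since fusion is missing too.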